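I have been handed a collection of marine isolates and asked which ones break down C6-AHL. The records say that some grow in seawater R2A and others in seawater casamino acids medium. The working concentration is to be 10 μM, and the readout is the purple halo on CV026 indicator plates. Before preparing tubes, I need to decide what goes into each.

A blank well tells me about an isolate only if the halo would have survived without it. These media can erase the response by themselves during a day's incubation, so simply adding AHL to the cultures could make everything positive. Would buffering fix that? I cannot count on it, since either alkaline ring opening or interference with the sensor might be responsible. Marine broth can work, but these isolates may not grow in it.

That leaves growing them as usual and testing them in phosphate-buffered saline (PBS). Once I have seen a strong halo from AHL incubated in PBS alone, I will pellet 0.5 mL of each turbid culture, wash once, and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. The tubes will shake overnight at 30°C alongside cell-free PBS with and without AHL. I will check that the pH is below 7.5, plate the supernatants, and score only against a clearly purple AHL control.

Hits will need heat-killed controls and mass spectrometry. Negatives remain uncertain, because I am discarding any enzymes already secreted.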